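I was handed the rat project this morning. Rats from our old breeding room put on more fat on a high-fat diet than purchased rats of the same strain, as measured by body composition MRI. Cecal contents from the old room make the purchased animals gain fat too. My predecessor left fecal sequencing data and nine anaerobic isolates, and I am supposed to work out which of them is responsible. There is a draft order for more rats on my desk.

My first thought was to give each isolate to purchased rats. But the transplant brought its own community, so its success doesn't tell me whether those rats can support a lone strain. I could discard the real driver because its partners were absent, and germ-free rats would pose the same risk.

I should use old-room rats instead, after removing their trait with an antibiotic, since partners may survive or regrow there. I need a pilot with sequencing to find a drug that depletes my candidates and spares other residents. Fat accumulates slowly, so suppression must outlast the entire feeding period after withdrawal.

Then I'll stop the drug, gavage one isolate per group daily for eight days, and start the diet. Two old-room groups will get saline, one untreated and one antibiotic-treated. I'll score fat gain as (isolate − antibiotic-only) / (untreated − antibiotic-only).

This approach rests on limited mouse work, so I'll check that all nine pooled restore the trait in treated rats. If no drug gives lasting suppression, I'll try pools and leave-one-out mixtures in purchased rats.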